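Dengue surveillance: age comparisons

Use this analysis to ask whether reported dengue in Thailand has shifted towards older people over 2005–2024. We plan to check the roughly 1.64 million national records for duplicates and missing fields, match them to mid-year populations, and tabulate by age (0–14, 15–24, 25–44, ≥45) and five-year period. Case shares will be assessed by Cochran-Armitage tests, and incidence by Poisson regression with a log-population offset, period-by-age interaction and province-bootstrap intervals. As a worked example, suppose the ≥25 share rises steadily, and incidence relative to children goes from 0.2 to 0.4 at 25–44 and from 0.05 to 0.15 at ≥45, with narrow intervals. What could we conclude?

Let's begin with what generates a record: someone is infected, becomes ill, seeks care and is notified. Counts also respond to how many people there are at each age. If age-specific rates had never shifted, Thailand's ageing population would still raise the share of cases aged 25 and over, so the Cochran-Armitage test alone tells us little. But the incidence ratios would then stay near 0.2 and 0.05. With population accounted for, ours double and triple.

Could the broad bins manufacture that? We would need the age mix within them to change enough to move the ratios twofold to threefold. Falling births tilt the child group towards school ages, where reported dengue is generally higher, and ageing within the oldest group probably tilts it towards lower rates. Both effects should be modest and would tend to work against our result. Five-year periods blur individual epidemics, but one unusual outbreak is a poor explanation for a steady rise over four periods. With fixed cut-points and both adult bands moving together, we lose detail about exactly where and when the shift happened, while its direction holds.

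What else gives the same signal? Better recognition and testing of adult dengue could contribute materially, and these records can't separate that from a change in who falls ill. That would matter if we were making a claim about infections or their causes, but our question concerns reported dengue, and newly recognised adults belong in that count.

So we can conclude that reported dengue in Thailand shifted towards older people over 2005–2024, beyond what population ageing explains. Relative to children, reported incidence doubled at 25–44 and tripled at 45 and over, although children's rates remained 2.5 and nearly seven times as high, respectively. We should show the absolute rates alongside, since the ratios can rise through falling childhood incidence as well as rising adult incidence.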